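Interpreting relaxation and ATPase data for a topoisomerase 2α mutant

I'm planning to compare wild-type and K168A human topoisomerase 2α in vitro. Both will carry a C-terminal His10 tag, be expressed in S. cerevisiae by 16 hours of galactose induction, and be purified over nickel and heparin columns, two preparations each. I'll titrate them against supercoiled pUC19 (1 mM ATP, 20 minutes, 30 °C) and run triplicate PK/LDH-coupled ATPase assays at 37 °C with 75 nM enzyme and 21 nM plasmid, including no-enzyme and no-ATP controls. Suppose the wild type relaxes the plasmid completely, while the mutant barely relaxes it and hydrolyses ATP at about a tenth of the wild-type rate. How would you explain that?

Lysine 168 lies in the ATP-binding site, where it contacts the nucleotide phosphates. Removing it should impair productive binding or hydrolysis, and therefore the clamp cycle that drives strand passage. If that reading proved wrong despite clean controls, the fault would most likely lie in the purified material, since neither control establishes which protein is active or how much of it is folded.

One possibility is that the mutant preparations are mostly inactive protein. Explaining the result this way would require roughly 90% to be damaged in both preparations. That is unlikely for a single substitution in the nucleotide pocket if yield, integrity and heparin elution resemble wild type. Normal ATP-independent DNA cleavage would confirm a working cleavage core, while a thermal unfolding comparison would help assess the ATPase domain.

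A more plausible error is assigning the residual activity to the mutant. The coupled assay reports ADP from any source, and a co-purifying yeast ATPase would disappear from both controls and recur in both preparations. If wild type turns over roughly one ATP per second, a 1% contaminant turning over ten per second would supply the entire remaining signal. Traces of yeast topoisomerase I or II could likewise give faint relaxation. Such contamination is credible after two columns, but subtracting it would make the mutant's defect larger, so it cannot explain away the loss.

The best explanation is that K168A cripples ATP use and consequently relaxation. The tenth of wild-type activity should be treated as an upper limit under these conditions, and it does not by itself show that hydrolysis has become uncoupled from strand passage. Sensitivity to ICRF-193 and comparison with an identically purified ATPase-dead mutant would test the source of that remainder, while an ATP titration would help separate weaker binding from slower catalysis.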